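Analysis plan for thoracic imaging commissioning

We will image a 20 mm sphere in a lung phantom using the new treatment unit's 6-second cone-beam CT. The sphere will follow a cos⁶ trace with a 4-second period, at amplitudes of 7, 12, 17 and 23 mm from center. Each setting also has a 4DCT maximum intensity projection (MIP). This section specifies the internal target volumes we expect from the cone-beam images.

The natural first prediction, MIP volume minus a small inhale tail, fails at large amplitudes. Briefly visited positions enter too few projections, and the contourable envelope collapses abruptly onto exhale.

We will therefore predict the full MIP volume at 7 mm. At both 17 and 23 mm, we will predict 1.2 × πd³/6 for diameter d, about 5 cc and under 40% of the MIP. The 12 mm setting falls within the 10–15 mm transition and will be measured without interpolation. Because that boundary may vary between scanners, we will check shortfalls against 60-second scans.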